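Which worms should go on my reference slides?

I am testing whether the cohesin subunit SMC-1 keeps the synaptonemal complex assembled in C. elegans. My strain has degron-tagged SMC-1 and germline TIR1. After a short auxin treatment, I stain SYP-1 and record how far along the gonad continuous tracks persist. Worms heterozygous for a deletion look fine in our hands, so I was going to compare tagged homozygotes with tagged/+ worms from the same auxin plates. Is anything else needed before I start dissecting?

Make your reference tagged homozygotes that lack TIR1, and give them the same auxin treatment. You need a baseline in which no SMC-1 is destroyed.

Your deletion heterozygotes assemble chromosome axes entirely from protein that stays put. Tagged/+ worms assemble them from a mixture, and auxin then removes pieces of the finished structure. Their tracks may therefore dissolve early too, and measuring from them could cost you around half of the real shift.

Keep those worms as a partial-depletion group with their own TIR1-free control. Also treat untagged TIR1 worms to test toxicity, and score untreated deletion/+ worms to test dosage. Both should agree with the negative controls.

Confirm that tracks had formed normally before treatment, score about 30 gonads per genotype, and compare the disassembly position in each group with its matched control using a Mann-Whitney test.

The support for this comes from cohesin in fly oocytes, and experience elsewhere is mixed. Your tagged/+ worms with and without TIR1 will show whether it carries over.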